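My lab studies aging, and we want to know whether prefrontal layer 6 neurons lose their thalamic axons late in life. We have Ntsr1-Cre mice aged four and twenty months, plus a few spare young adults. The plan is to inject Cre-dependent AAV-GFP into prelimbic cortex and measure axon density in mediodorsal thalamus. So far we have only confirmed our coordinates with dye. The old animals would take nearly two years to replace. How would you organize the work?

A Cre line's layer preference in one cortical area does not guarantee the same preference in another. Ntsr1-Cre marks layer 6 corticothalamic neurons in motor cortex, but laboratories obtain different prefrontal patterns. With GN220, labeling can be restricted to a small set of layer 5a neurons with dense axons in nucleus accumbens. With a line listed as GN209, it falls mainly in layer 6, with scattered layer 5 cells and strong mediodorsal innervation. These descriptions rest on few animals, and whether the founder matters is untested. An empty thalamus could therefore have nothing to do with aging, so check your spare mice first.

1. Trace your colony to its original line designation.
2. Inject prelimbic cortex in some spares and primary motor cortex in others, using the same virus. Conventional motor labeling argues against faulty mice or virus.
3. Locate the cell bodies by counterstaining. Calbindin shows layer 2/3, Ctip2 shows layers 5b and 6, and the space between them is layer 5a. FoxP2 identifies layer 6, and a parvalbumin-poor layer 2/3 identifies prelimbic cortex.
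4. Amplify GFP with an antibody and count the labeled neurons. Sparse labeling alone may yield no visible thalamic axons.
5. Examine sections every 300 micrometers throughout the brain. Above all, image both thalamus and accumbens, outlining the latter with calbindin.
6. Compute density as axon length divided by imaged volume, and take ratios between targets within each mouse.
7. Confirm the main target with a retrograde tracer, since layer markers cannot prove where a cell projects.

If you find layer 6 cells with thalamic axons, proceed, repeating the layer stains and cell counts at both ages. If you find the layer 5a pattern, this cohort is better suited to studying accumbens input. FoxP2-Cre would then fit your original question better, although it includes some layer 5 cells and also labels axons in the ventral tegmental area.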